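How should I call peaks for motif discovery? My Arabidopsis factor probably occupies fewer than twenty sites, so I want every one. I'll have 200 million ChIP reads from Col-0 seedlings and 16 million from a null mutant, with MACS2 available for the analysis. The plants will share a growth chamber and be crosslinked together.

Batch differences are the usual concern, but growing and fixing the plants together takes care of that.

What stands out is that one dataset dwarfs its reference. Correcting such a mismatch numerically can give different detections from actually using less data. With your roughly twelvefold gap, MACS2 may find only half the sites it would find in smaller samples, leaving your motif built on scraps. This is known from just one factor and an early release, and is unexplained.

So do the reduction yourself, because MACS2's scaling isn't equivalent. Take five random 20-million-read subsets before deduplication, and call each against the null at default settings. Set aside the full-library list if it is shorter.

To look for missed sites, recall the subsets with `-p 0.001 --scale-to large --nomodel --extsize L`, where L is the cross-correlation fragment length. Keep peaks that consistently pass an irreproducible discovery rate of 0.01 across all pairs. Once these agree with the default subset calls, send them to your motif finder.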